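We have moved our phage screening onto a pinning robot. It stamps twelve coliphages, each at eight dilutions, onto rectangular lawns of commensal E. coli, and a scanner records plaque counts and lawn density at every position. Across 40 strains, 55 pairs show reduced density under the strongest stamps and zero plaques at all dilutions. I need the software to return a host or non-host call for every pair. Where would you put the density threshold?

A thinned lawn can look the same whether or not the phage has reproduced in it. Concentrated lysate can mark bacteria through lysis from without, abortive infection, depolymerases or bacteriocins. Productive infection can leave a similar mark, with no plaques, if it spreads too slowly before the lawn matures. A density threshold therefore cannot make your call. A strict one risks discarding hosts, while a lenient one admits non-hosts. Use the scanner to select pairs for a direct measurement of progeny.

1. Have the software return plaques, zone only, or no effect. Calculate efficiency of plating only from countable plaques.
2. For each of the 55 zone-only pairs, add about 0.1 phage per cell to an exponential broth culture and take a starting titre. This small dose limits lysis from without and makes new particles easier to detect.
3. Alongside them, run each phage in sterile medium to track changes without cells, each phage with its propagation strain to confirm activity, and each test strain alone to reveal resident phages.
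4. Shake for 24 hours at 37 °C.
5. Remove the cells and titrate on the propagation strain. The test strain is unsuitable for counting, since the phage makes no plaques on it.
6. Compute log10(final titre / starting titre) for duplicate cultures in at least two independent experiments. Require a consistent increase larger than titration error and any shift in sterile medium. Rerun marginal pairs.
7. Store each outcome as "amplified in broth without forming plaques" or "no amplification detected under these conditions". Count the first as a host and keep a field for the assay used.

Pairs awaiting this test should be exported as undetermined. Probably only a minority will amplify, but the evidence is too narrow to predict a rate for your coliphages, so test each pair.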